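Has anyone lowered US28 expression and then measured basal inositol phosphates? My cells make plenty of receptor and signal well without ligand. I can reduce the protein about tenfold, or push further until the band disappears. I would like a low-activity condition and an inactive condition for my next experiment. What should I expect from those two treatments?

Budget for about half the original signal at tenfold less protein, and use receptor-null cells as your inactive condition. US28 acts as if it has a large reserve even without ligand, so activity falls far more slowly than abundance. Receptor below your blot's detection limit can still signal strongly.

The exact fraction is not well established across cell lines. Titrate expression, calculate (treated − null)/(untreated − null) at each level, and plot that against measured protein. Choose your low-activity condition from that curve.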